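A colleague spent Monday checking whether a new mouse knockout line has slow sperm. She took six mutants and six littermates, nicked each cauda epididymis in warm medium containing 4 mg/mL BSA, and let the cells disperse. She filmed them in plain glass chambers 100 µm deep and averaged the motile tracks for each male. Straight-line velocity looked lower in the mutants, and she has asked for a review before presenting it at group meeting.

Her procedure is appropriate, and she can go ahead with the comparison.

The question for a reviewer is whether the low velocities could come from cells held against the glass. That happens with ejaculated mouse sperm, including those recovered from the uterus soon after mating. Most become attached by the head even when BSA is present, probably because accessory gland secretions alter their surface. Their tails keep moving, so the tracker may accept them as motile and pull the average down. Such samples require a nonadhesive coating tested on fresh ejaculate.

Her cells came directly from the cauda and never met those secretions. In medium with albumin, only a small minority of epididymal sperm adhere, so there is no reason to coat the chambers or repeat the recordings.

She should finish the ordinary playback check for tracking errors, omit the occasional attached cell, and confirm that temperature and time since collection were matched. She can then compare genotypes with each male as one replicate and present the difference in swimming velocity with its confidence interval.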